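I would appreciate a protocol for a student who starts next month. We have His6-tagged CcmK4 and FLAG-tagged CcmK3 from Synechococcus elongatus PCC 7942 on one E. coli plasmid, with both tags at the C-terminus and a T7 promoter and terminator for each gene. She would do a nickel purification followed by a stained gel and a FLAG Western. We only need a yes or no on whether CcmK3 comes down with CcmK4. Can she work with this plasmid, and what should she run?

She can use the plasmid you have. The CcmK3 and CcmK4 pair that loses signal with same-end tags comes from Synechocystis, and for those proteins I would put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Yours are from PCC 7942, whose CcmK3 co-purifies with His6-tagged CcmK4 wherever the tags are placed. The band is comparatively faint, but that is enough for your question, so there is no reason to spend her first weeks recloning.

1. Transform a T7 expression strain with the plasmid. Prepare a positive control that co-expresses His-tagged and FLAG-tagged CcmK4, and two strains that express the bait and the partner separately.

2. Grow the cultures at 37°C, induce with 0.2 mM IPTG, and harvest after three to four hours.

3. Combine the cells from the two single-protein cultures before lysis. This sample will show whether any FLAG signal arises after the cells are broken or from sticking to the resin.

4. Lyse all samples in the same way. Save some whole lysate, spin out the debris, and save some of the soluble fraction.

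5. Bind the remaining soluble material to equal amounts of nickel resin, wash, and elute with imidazole in equal volumes.

6. Run lysate, soluble fraction and eluate on a stained gel and on an anti-FLAG blot, with the controls on the same membrane.

7. Confirm that CcmK4 is in the eluate and that the positive control gives a clear band. If either is missing, repeat the preparation, because that run cannot answer the question.

8. Look for CcmK3 in the co-expression eluate, expecting a modest band. If it is there and is absent from the combined-cell sample, she should record the answer as yes.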